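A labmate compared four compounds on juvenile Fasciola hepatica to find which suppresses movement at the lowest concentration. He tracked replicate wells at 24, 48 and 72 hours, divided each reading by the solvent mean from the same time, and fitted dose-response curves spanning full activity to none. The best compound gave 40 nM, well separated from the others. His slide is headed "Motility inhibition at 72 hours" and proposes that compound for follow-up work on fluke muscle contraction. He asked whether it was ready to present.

The slide is ready. Movement data cause trouble when they are used to say that parasites died, because a fully immobilised juvenile can remain alive for days at concentrations far above the IC50. A survival percentage or a claim of flukicidal activity would therefore need separate evidence, such as live/dead staining.

His question, heading and conclusion all concern movement, which is exactly what he measured. The ranking makes no assumption about how many of the still flukes were dead, so adding a stain would not change it.

The ordinary analysis is appropriate. Expressing activity as 100 × treated movement / solvent movement at the same time point allows for controls becoming more active in culture. Reading through to 72 hours gives slower compounds time to act, and the curves cover enough of the response to locate their midpoints. The leading compound is clearly separated from the rest.

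He should present the four IC50 values with their confidence intervals and replicate numbers, keep his heading, and take the 40 nM compound into the contraction experiments as planned.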